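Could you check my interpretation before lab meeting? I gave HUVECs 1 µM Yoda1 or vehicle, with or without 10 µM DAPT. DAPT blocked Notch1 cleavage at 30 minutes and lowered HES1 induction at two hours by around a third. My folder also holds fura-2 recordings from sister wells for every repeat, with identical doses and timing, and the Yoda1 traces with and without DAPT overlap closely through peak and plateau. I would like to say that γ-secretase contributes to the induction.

Your interpretation is reasonable. A loss of this size is ambiguous when DAPT also weakens the calcium entry that Yoda1 triggers, as it can in some endothelial cultures. Any calcium-dependent transcript might then fall without Notch being involved. Your matched recordings show that entry is preserved, including the sustained phase, so that explanation does not apply here.

Go ahead with the standard calculation. Put all four groups on a linear scale relative to the shared vehicle control. Subtract the matching value without Yoda1 from each stimulated value, then compute 1 − (induction with DAPT / induction without DAPT) for each repeat. Present the mean and its confidence interval, with the cleavage blot and calcium traces on the same slide.

Provided the reduction holds across repeats, say that HES1 induction is partly DAPT-sensitive with no detectable change in calcium entry, supporting a contribution from γ-secretase. The enzyme has several substrates, so a later claim about Notch1 itself would call for NOTCH1 knockdown.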